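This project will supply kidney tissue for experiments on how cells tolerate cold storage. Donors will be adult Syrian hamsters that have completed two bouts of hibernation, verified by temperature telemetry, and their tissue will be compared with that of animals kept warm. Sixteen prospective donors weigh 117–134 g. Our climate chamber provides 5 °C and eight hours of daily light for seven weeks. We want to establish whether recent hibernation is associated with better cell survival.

Donors will be prepared by staged food reduction, because cold and short days alone need around three months. Approval must cover this explicitly and specify when weight loss or prolonged torpor requires rewarming and refeeding.

Singly caged animals will acclimate for a full 21 days on normal food, staying within 115–135 g, to favour repeated cycling. With hoards removed and nests and water retained, the daily allowance will fall to 10 g, then 5 g, and remain at 3 g from the third day. We anticipate torpor about ten days into rationing. Evidence is limited to one laboratory and the food type is unclear, so a single-food pilot will check weight loss, onset and arousals.

Telemetry readings will be no more than 90 minutes apart. Daily five-minute breathing checks will continue during torpor, with urgent veterinary referral if breathing cannot be seen. Eligibility requires two self-generated rewarmings, and entry alone will be tabulated separately.

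Survival will be analysed per donor. Warm, food-restricted controls will help assess whether underfeeding explains any difference. If it cannot be separated, this preparation is unsuitable.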